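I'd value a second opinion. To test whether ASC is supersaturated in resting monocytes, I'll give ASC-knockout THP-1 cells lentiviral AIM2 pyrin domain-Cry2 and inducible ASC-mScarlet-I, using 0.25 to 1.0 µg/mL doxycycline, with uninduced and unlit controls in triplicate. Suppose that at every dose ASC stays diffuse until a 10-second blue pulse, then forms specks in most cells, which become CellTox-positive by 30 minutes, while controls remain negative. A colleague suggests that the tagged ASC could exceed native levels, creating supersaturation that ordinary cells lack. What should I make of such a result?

If your conclusion proved wrong despite clean controls, the likeliest blind spot would be the one your colleague names, because neither uninduced nor unlit cells tell you how the construct compares with native ASC. The titration helps less than it seems, since 0.25 to 1.0 µg/mL doxycycline may all lie near the induction plateau.

For that to reverse the conclusion, however, native ASC would have to sit below its solubility limit while your construct sits above it. THP-1 cells express ASC abundantly, so an inducible copy in a knockout need not exceed native levels. More tellingly, ordinary inflammasome activation draws most endogenous ASC into one speck, which suggests that the resting concentration is well above what remains soluble beside the polymer. Overexpression could make nucleation faster or more frequent, but it is unlikely to create that driving force. The monomeric mScarlet-I tag is also unlikely to supply it.

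I also considered whether Cry2 clusters merely gather ASC by binding it. They relax over minutes in darkness, so specks that keep growing and drain the diffuse pool after a 10-second pulse would be hard to explain that way. Your movies should show whether that happens before the cells permeabilise.

I would read the result as good evidence that resting ASC is supersaturated, held soluble by a nucleation barrier, and that a brief seed is enough to trigger assembly and death. It probably applies to native THP-1 ASC too. To answer your colleague, run an anti-ASC blot of each dose beside parental cells, allowing for the fraction expressing, and confirm that cells at or below native levels respond. Extending the claim to primary monocytes needs the same comparison.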